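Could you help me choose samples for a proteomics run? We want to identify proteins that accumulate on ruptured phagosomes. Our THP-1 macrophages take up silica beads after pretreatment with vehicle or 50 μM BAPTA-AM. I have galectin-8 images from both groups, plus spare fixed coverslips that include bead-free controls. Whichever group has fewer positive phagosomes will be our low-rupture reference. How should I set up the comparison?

Verify that reference before paying for proteomics. Galectin-8 recruitment can depend on local Ca²⁺ leakage, so BAPTA-AM may make ruptured phagosomes look intact. Your hits could then reflect Ca²⁺-dependent recruitment in two equally damaged samples.

Stain the spare coverslips for galectin-3, which is still recruited under chelation, alongside galectin-8 and a phagosomal marker. Segment the channels independently. Count all galectin-3-positive compartments per cell, using fractions if compartment numbers differ, and subtract each group's bead-free mean. Compare these differences within each experiment. Record galectin-8 as a separate response.

If galectin-3 holds or rises with BAPTA-AM, drop that group as your reference and consider phagosomes containing non-damaging beads. If both galectins fall, confirm reduced leakage with preloaded dextran before proceeding, since galectin-3 favours extensive damage and can miss small holes. Include 50 μM EGTA-AM in that run, as this slower chelator tends to spare galectin-8 recruitment.

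The dependence is known from bacterially damaged phagosomes, so your co-stain will also test whether it extends to silica.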